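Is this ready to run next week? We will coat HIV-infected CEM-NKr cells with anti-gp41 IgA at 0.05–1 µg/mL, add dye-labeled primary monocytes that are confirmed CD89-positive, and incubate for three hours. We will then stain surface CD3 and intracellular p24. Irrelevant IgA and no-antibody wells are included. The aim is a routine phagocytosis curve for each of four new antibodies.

The common concern with IgA is that the effectors lack its receptor, but your CD89 staining covers that.

My hesitation is that the plan asks a phagocyte to take in something that exceeds its own size, and no control shows that it can. When an object is too much to surround, coating it more heavily may achieve nothing. Negative controls won't reveal the problem, because they look just as they should.

In your wells that object is the CEM-NKr cell. The line serves well in killing assays, where contact suffices, but it can give no detectable uptake by monocytes even with 30–40% of cells infected. Its size is the likely explanation, though that hasn't been isolated. You risk four curves at background and four good antibodies written off.

I would change the targets before running. Purify blood CD4+ T cells by negative selection, give them 48 hours with phytohemagglutinin, and use them three to four days after infection. These smaller cells work with only 10–40% p24-positive. Keep your doses and timing, with 30,000 targets and 90,000 monocytes per well.

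Results from other labs are mixed, so check the line yourself on the first plate. Put both targets under identical conditions, and include a known active IgA if you have one. If the primary cells give a dose response and CEM-NKr stays flat, use primary cells from then on.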